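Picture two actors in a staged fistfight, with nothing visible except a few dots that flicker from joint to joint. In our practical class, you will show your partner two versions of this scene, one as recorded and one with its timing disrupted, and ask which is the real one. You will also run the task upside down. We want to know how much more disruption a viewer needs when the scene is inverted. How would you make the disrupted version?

The price of turning this scene over depends on whether your disruption breaks up the motion inside a limb. Put a shoulder, elbow and wrist on different clocks, and thresholds roughly double with inversion. Keep them on one clock, shifting the entire arm against the other limbs, and thresholds are about equal either way up.

Many of you would have chosen the second option. It preserves the parts and disturbs their relations, which sounds just like a test of configural perception. Viewers do detect those shifts when they are large enough. But upright, they need only about half as much scrambling if it falls within the limbs, and that is the advantage inversion removes.

Why? One possibility is that people spot whole-limb shifts through lost synchrony, a cue available in either orientation. Another is that broken limbs leave just one alternative looking human, a difference that fades upside down. You would build the experiment the same way on either account.

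So start by discarding the heads. Pick three limbs at random from each actor, three joints to a limb, and you have 18 joints. Now comes the step to underline. Draw three random time offsets and hand them out, in random order, to the three joints of each limb. No two joints in a limb get the same one.

Show nine dots, each switching joints after 120 milliseconds, for 1.5 seconds. Use those settings for the intact version as well, and when a trial is inverted, turn both versions over.

Next, widen and narrow the spread of offsets to find where your partner is 75 percent correct in each orientation. Divide the inverted threshold by the upright one. Your individual answers will scatter, with a class average expected near two. When you sit down to program, give every joint in a limb its own clock.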